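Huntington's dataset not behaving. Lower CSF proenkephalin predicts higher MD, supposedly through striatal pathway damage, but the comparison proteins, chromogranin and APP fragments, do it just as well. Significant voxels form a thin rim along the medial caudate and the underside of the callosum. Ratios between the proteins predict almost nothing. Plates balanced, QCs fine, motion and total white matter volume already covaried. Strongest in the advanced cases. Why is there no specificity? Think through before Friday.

Most likely both measurements are tracking ventricular enlargement. A thin rim along the medial caudate and under the callosum follows the ventricular wall, where enlargement mixes CSF into tissue voxels and raises MD. Larger ventricles may also dilute all three proteins, so each would predict higher MD. Total white matter volume won't correct that, and an FA threshold may not either.

1. Partial volume and misregistration come first. Overlay the cluster on individual native scans, especially advanced cases. Re-extract MD from native masks eroded by one or two voxels, without smoothing. Free-water correction helps if you have multishell data.

2. The proteins probably share a general signal, reflecting dilution, neuronal loss or CSF turnover. The null ratios fit this, since a shared factor cancels. Model log proenkephalin with the mean of the standardized log comparison proteins as a covariate.

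3. Disease stage could drive both independently. Adjust for age and CAG-age product score, and check premanifest and early cases separately.

Before Friday, the quickest test is to regress ventricular volume on intracranial volume and add the residual as a covariate. Compare each protein's coefficient and confidence interval with and without it, then repeat with the eroded masks. If erosion removes the effect, partial volume is the likely explanation. Shrinkage after adjustment alone is less decisive, because ventricular size also tracks real striatal damage.

If proenkephalin still predicts MD in tissue interiors beyond ventricular size and the comparison proteins, you have a case for specificity. Otherwise, report a nonspecific association that cannot be separated from ventricular enlargement, and test proenkephalin against caudate and putamen volumes instead, with the same ventricular check.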